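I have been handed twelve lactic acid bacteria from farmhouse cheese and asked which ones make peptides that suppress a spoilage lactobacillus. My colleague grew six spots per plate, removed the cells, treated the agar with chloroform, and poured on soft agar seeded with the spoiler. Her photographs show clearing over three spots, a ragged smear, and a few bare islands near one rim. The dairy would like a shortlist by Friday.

Before naming winners, I need to know which way she poured. A peptide that barely enters agar can sit on top, where molten overlay may carry it far from its maker. That smear and those islands could be real activity, and a cleared spot could belong to an inactive neighbor. Choosing the nearest isolate won't work. I'll record all the clearing, then retest each isolate alone, alongside a producer-free plate. The transport explanation is only inferred, so I'll vary the pouring direction and see whether smears follow. I'll shortlist isolates whose inhibition recurs, whatever its shape.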